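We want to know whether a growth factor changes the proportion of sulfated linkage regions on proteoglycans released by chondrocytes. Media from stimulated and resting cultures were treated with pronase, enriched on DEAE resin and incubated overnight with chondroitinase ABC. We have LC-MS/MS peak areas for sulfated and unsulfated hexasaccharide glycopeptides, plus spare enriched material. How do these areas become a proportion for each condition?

Begin with what a peak represents. Its area is proportional to the amount of that linkage form multiplied by the fraction trimmed to a hexasaccharide. That fraction cancels from a ratio only if it is equal across forms, which complete digestion ensures.

DEAE selects by charge, so it collects nucleic acids alongside glycosaminoglycans. They inhibit chondroitinase, and most chains may consequently end as octasaccharides. The hexasaccharides then form a potentially unrepresentative minority.

It follows that the inhibitor must go first. Give desalted spare material benzonase for two hours at 37 °C (50 mM Tris-HCl, pH 8.0, 2 mM MgCl2, 1 mM CaCl2). Heat-inactivate and ultrafilter before adding the lyase.

Each uncleaved disaccharide contributes 379.1115 Da and each sulfate 79.9568 Da, so serine gains 993.2809 + 379.1115n + 79.9568s Da. Search old and new files with n from zero to four.

Support for this inhibition is narrow, so compare remnant sizes with and without nuclease in both conditions. Once hexasaccharides dominate, divide their sulfated signal by their total signal, treating the result as a relative measure.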